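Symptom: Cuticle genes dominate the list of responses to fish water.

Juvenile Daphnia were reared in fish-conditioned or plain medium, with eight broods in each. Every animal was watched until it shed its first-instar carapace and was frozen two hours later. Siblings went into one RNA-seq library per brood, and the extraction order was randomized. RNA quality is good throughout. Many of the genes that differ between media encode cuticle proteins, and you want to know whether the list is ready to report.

The usual approach is to test counts against treatment alone, and its flaw is that it credits the treatment with any difference in molt phase. That matters when broods are harvested by age, particularly late in an instar. Some have entered premolt while others trail behind, and if the trailing ones are mostly treated, genes that climb before molting appear repressed. You would then stage each brood with the premolt markers kkv and nvd1, compare within a sub-stage, and adjust for the phase differences that remain.

Here, however, every animal was frozen two hours after its own observed molt. Even if fish water postponed that molt, collection moved with it, so both groups are at the same early postmolt point.

Go ahead with the ordinary analysis. Keep all sixteen libraries, subject to routine quality checks, fit `~ treatment`, and control the false discovery rate. No phase covariate or phase-based exclusion is needed. Report the cuticle genes with the rest, since predator cues can alter their expression, and state that the result describes postmolt juveniles.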